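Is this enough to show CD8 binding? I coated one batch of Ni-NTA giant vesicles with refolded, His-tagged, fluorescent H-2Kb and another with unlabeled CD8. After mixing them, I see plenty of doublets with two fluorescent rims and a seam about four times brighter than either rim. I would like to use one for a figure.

Both rims are fluorescent, so those doublets probably pair H-2Kb with H-2Kb. Refolded, labeled class I molecules can join vesicles unaided. That finding rests on one laboratory, so image your H-2Kb vesicles alone at identical loading, across three preparations. Divide background-subtracted seam intensity by the sum of both free rims. Overlap gives 1, and your roughly 2 could be entirely self-binding. Then mark the CD8 vesicles with a lipid dye, score the mixed pairs separately, and show them beside that baseline.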